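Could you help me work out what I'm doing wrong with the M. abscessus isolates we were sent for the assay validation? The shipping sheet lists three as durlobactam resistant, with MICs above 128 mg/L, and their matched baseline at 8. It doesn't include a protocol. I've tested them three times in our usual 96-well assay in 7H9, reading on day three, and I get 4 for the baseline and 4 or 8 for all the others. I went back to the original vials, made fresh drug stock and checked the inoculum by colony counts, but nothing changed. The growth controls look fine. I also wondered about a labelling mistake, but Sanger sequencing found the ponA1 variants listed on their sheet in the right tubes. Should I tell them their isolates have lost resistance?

No, I wouldn't tell them that. The variants are present and your baseline agrees with theirs within one dilution, so my best bet is that they measured resistance on agar. Losing PonA1, a penicillin-binding protein, can make M. abscessus highly resistant to durlobactam on agar while barely moving the broth MIC, so more broth repeats won't help. Ask for their medium, supplements, inoculum, temperature, reading day and endpoint, and above all whether they used agar or broth.

These are the possibilities, likeliest first:

1. The resistance shows only on agar, especially if the variants are frameshifts or premature stops. Why this happens is unclear. Test by agar dilution on 7H10 with OADC, reading after five days at 37 °C. If your 7H9 contains Tween, also try it without, since detergent can sensitise cell wall mutants.
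2. Day three is too early. The variants may grow slowly under drug even when their controls look fine. Read again on days five and seven, comparing with the baseline because drug decay can lift every MIC.
3. They used a heavier inoculum or stricter endpoint. Your counts confirm your own target, which may differ from theirs. Include a tenfold heavier inoculum, and record faint growth separately.

One side-by-side run should separate these. Use one suspension per isolate and one drug stock for freshly poured agar, your usual 7H9 and cation-adjusted Mueller-Hinton broth, covering 1 to 256 mg/L. Spot 15 µL at an OD600 of 0.05 on agar, aim for 500,000 CFU/mL in broth, and include the baseline, ATCC 19977 and drug-free controls throughout. Photograph the plates at each reading so you can compare endpoints with the sender.

If the variants reproducibly exceed the baseline at least fourfold only on agar, use agar for durlobactam and record in your validation that your broth assay cannot exclude resistance. If nothing separates them, follow their exact protocol, then exchange drug powder and have them retest your subcultures blind.

For now, you could write: "We confirmed the ponA1 variants, but get MICs of 4 to 8 mg/L in 7H9 broth at day three. Broth can miss this resistance, so we are retesting on agar. Could you send your full method?"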